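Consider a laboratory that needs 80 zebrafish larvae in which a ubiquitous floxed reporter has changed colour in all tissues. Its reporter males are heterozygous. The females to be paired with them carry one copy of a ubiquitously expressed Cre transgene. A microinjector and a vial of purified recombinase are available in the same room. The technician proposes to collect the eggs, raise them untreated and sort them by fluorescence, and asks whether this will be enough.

The proposal is sound. Dose becomes a concern when an embryo's only Cre is injected TAT-Cre protein, which is not replenished and must be given at about 1 ng to avoid mosaic or absent conversion. Here the mother expresses Cre ubiquitously and stocks her eggs before fertilisation. Reporter offspring can be expected to convert fully even when they do not inherit her driver, so an injection would add only labour and handling damage.

Set up the cross in the ordinary way, keeping the driver on the female side, because paternally supplied Cre leaves a sizeable minority incompletely converted. Half the eggs will carry the reporter. Allowing for about a quarter being lost, 80 larvae require roughly 215 eggs, and 250 provides a reserve.

At four days, select healthy larvae that show the new colour evenly and lack the original one. Offspring of the same males and wild-type females provide an unswitched comparison. Driver lines can differ, so inspect both channels carefully in the first clutch before relying on the cross routinely.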